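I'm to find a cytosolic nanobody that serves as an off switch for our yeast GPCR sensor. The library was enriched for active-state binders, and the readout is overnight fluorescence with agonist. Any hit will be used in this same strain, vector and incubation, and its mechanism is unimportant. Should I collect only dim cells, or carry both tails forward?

These binders will be present while the receptor is made, so they could alter its supply as well as its activity. That misleads when dimness stands in for binding. Active-state nanobodies can raise agonist-driven output twofold to over tenfold with no basal rise, probably by escorting more receptor to the surface, whereas other pairs inhibit.

Some of my binders may well brighten their cells. But I need lower net output under exactly these conditions, and the sorter measures that directly. A superb binder that brightens the sensor is a useless off switch, so losing it costs nothing. I'll collect just the dim tail with agonist and retransform the hits as usual.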